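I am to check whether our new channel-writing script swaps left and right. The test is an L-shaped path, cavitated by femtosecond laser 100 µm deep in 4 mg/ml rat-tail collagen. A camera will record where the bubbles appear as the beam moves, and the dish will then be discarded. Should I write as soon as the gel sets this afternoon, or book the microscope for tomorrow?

This afternoon I would be making a hollow in a material that has barely solidified. Such a hollow can vanish when whatever opened it goes away, probably because the walls are still weak. Fresh collagen does close as its bubbles collapse, and a channel meant for perfusion would call for day-old gel.

But my answer is on the video before any of that matters. Bubbles form where the focus travels, and a channel closing afterwards can't turn the recorded L into its mirror image. Waiting would buy me nothing. I'll write this afternoon, start the camera before opening the shutter, and compare the direction of the L's foot with the drawing.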